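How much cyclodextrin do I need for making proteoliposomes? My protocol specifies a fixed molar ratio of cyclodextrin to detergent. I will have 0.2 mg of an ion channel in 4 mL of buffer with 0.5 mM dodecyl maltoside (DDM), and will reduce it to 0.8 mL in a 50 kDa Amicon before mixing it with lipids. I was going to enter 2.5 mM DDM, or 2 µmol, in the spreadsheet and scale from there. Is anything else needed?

The detergent in a concentrate comes from two places: some travels bound to the protein, and the rest is whatever free detergent the concentrator fails to pass. Your 2.5 mM assumes that none passes. With protein-free 0.5 mM DDM, a fivefold spin in your cellulose device gives roughly a tripling, whereas a 50 kDa polyethersulfone Vivaspin gives no rise at all. That is about 1.2 or 0.4 µmol of free DDM, with the same cutoff on the label, and any error carries straight into your cyclodextrin dose.

I would switch to that Vivaspin, as long as it keeps your channel out of the filtrate. Then fill in the spreadsheet like this.

1. Run a blank of your actual buffer from 4 mL to 0.8 mL at the temperature you will use. Retention also depends on starting concentration, so a blank at another DDM level will not do.

2. Quantify DDM before and after. Proton NMR against 1 mM DSS works above about 0.2 mM. Integrate the one-proton peak at 5.34 ppm, compare it with DSS on a per-proton basis, and undo any dilution.

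3. Get the retention factor from cf = (final − initial) / [(n − 1) × initial], where n is the fold concentration.

4. As a first estimate, take the free amount to be initial × [1 + cf × (n − 1)] × 0.8 mL.

5. Include the bound share. It is usually below 2 g per gram of protein, which for you means below about 0.8 µmol.

6. Check the total once on concentrated channel, since protein and lipid may affect what passes.

7. If the protocol requires a higher detergent level before mixing, add stock volume = (target × sample volume − amount present) / (stock concentration − target).

Add any top-up and any detergent arriving with the lipids to the measured amount, and multiply that sum by your protocol's cyclodextrin ratio.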